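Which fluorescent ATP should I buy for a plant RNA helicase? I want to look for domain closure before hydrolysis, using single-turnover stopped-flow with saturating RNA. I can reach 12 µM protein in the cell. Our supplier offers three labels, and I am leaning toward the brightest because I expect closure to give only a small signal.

Get the diphosphate of each and measure its Kd for your helicase-RNA complex, as koff/kon from binding kinetics. You want a value far below 12 µM, since the fraction of product staying bound is about [E]/([E] + Kd). Even the brightest label dims when its product escapes, which can erase the rise from closure. Confirm that the winner's triphosphate binds quickly and gets hydrolyzed.

If closure limits cleavage, their rates will match and reveal nothing about order. Repeat with ATPγS bearing that label, checking that it stays uncleaved. A surviving slow rise supports closure coming first.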